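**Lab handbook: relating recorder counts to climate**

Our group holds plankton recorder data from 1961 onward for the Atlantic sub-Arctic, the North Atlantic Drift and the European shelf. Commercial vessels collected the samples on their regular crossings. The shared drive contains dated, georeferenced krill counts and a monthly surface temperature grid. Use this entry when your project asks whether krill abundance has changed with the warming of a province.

1. Define the region, excluding large icy or untraveled areas, because the tows cannot speak for them.
2. Extract temperatures for every cell and month, then for those towed, copying your krill binning and weights. Using one product keeps instrument differences out of the comparison.
3. Fit temperature = month effect + a × centered latitude + b × year + error to each extract, and compare the year slopes and intervals. **This step matters most**, because these covariates can leave a bias as large as the warming or larger. Expect flat or cooling samples in our two oceanic provinces and closer agreement on the shelf. That expectation rests on little evidence, so always run both fits.
4. Inspect monthly means separately, since samples can run cold yet warm at the correct rate.
5. Investigate unequal slopes by refitting fixed cell-and-month climatologies and their anomalies. Only sampling can give a climatology a trend. Plot longitude through time and refit on regularly towed cells to look for route shifts.
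6. If the mismatch stays, confine claims to towed locations and require further evidence before blaming regional warming, because the vessels may have entered different communities.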